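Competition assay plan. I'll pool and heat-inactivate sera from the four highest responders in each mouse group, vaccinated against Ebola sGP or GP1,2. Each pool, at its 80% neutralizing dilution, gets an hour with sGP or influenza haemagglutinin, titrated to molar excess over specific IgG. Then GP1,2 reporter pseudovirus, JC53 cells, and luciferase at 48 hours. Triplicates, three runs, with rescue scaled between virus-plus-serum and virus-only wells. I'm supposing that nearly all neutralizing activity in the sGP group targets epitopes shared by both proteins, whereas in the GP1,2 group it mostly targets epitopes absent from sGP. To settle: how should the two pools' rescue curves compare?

Rescue depends on how much neutralizing antibody sGP removes and how infection responds to that loss. One concern is that surplus antibody at 80% neutralization could conceal interference. For a rough estimate, a simple inhibition curve with a slope of one places each pool at four times its half-neutralizing concentration. Removing 20% of the active antibody then lowers neutralization to 76%, which is about 5% rescue on the proposed scale. Removing half gives about 17% rescue, removing 90% gives about 64%, and removing 99% gives about 95%.

Modest interference is therefore compressed, but near-complete removal is easily seen. Masking the expected contrast would require a much larger surplus, such as that at 99% neutralization. Both pools also start at the same functional level, so the chosen dilution is unlikely to create or erase the difference.

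A second concern is that molar excess does not guarantee occupancy if sGP remains below the antibodies' dissociation constants. However, the antibodies that matter in the sGP pool were raised against sGP itself and should bind it at least as well as they bind GP1,2. The hour of preincubation favours capture, and sGP remains present when the pseudovirus arrives. Weaker binding would mainly shift the curve to higher doses, which the titration would reveal.

Under the stated epitope assumptions, the curves should separate clearly. The sGP pool should show dose-dependent rescue, rising from zero towards the virus-only level as sGP reaches ample excess. The GP1,2 pool should stay near zero or reach a low plateau, with neutralization remaining close to 80%, because most of its active antibodies cannot bind sGP. Haemagglutinin should leave both curves flat. The plan is sound, although percentage rescue should not be read directly as the percentage of cross-reactive antibody.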